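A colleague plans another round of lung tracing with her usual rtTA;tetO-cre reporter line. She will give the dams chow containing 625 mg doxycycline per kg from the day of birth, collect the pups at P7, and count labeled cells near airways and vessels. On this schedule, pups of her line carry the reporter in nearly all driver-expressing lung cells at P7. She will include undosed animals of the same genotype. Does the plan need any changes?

The plan is sound. The thing to look for in a design like this is under-labeling when the drug is given only to the nursing dam. In lung mesenchyme of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice, bench experience is that this labels far fewer cells over the first week than also injecting each pup at birth. That is why an intraperitoneal dose of 100 mg/kg at P0 is normally the default.

Her line, however, already reaches nearly all driver-expressing cells on chow alone, in the same tissue and at the age she will collect. That is the right measure of efficiency. A high proportion of labeled cells bearing a fate marker would not have settled the matter, because sparse labeling can produce that too. With coverage so close to complete, an injection has almost nothing to add.

Her undosed animals will show whether background labeling is rare, and she should describe the labeled cells as having been marked at any time during the week. She should proceed with maternal chow alone.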